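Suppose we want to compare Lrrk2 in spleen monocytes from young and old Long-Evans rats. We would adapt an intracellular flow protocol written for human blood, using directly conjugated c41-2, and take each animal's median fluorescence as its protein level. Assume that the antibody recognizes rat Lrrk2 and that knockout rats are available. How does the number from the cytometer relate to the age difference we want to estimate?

Write a population's median fluorescence as approximately F = B + kN, where B is autofluorescence plus nonspecific staining, N is the amount of Lrrk2 and k is the signal per molecule. A knockout has N = 0, so subtracting its median leaves kN. The age ratio is therefore:

(F old − B old) / (F young − B young).

Each B comes from monocytes of age-matched knockouts stained in parallel.

Recognition by the antibody only makes k positive. The ratio is meaningful only if kN also exceeds the scatter in B. In wild-type mouse spleen, Lrrk2 is too scarce for Alexa Fluor 647 c41-2 to meet that condition. Raising N with the WT-Lrrk2 BAC transgene gives a usable signal, reported as overexpression. Rats could fall on either side of the threshold.

Titrate the antibody on two or three wild-type and knockout rats in one run, with BAC mouse spleen as a positive control. If the rat genotypes separate, proceed with flow. If only the control stains, try immunoblotting sorted monocytes for the native age difference. Order the aged cohort after that pilot.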